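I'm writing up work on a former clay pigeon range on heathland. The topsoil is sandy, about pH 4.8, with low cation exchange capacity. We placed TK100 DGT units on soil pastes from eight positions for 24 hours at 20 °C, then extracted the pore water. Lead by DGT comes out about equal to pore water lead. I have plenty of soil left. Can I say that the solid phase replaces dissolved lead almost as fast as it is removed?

That statement could credit the soil with lead that your sampler set free. TK100 swaps protons for cations, and a poorly buffered sand has little defence against the acid. In such soil, the reading could be around ten times what Chelex would give.

Make fresh pastes and run Chelex and TK100 in parallel, at matching moisture, temperature and duration. Measure the pore water too. Multiply each eluate concentration by the combined binding layer and eluate volume, then divide by the recovery for that resin and fraction to get the mass M. Your resupply ratio is R = MΔg/(DAt × csolution), with diffusion layer thickness Δg, diffusion coefficient D, window area A and time t.

If Chelex comes out clearly lower, build the paper on it, reading an R of about 0.2 as limited replenishment. Until then, you have only a ceiling, and dividing by ten would be guesswork. Local acidification remains a probable cause, so check the sand's acid buffering and compare pH under the sampler with that of the surrounding paste.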